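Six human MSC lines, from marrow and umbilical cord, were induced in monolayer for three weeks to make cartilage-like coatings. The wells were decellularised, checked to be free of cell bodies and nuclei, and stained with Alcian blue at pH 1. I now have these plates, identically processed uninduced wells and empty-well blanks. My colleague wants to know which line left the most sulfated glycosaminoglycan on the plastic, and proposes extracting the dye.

Could any of this blue be inside cells? That is what makes totals misleading in intact MSC monolayers, where a poor matrix producer can look strong through intracellular staining. These wells were cleared of cells before the dye went on, so the bound stain belongs to the remaining coating, which is what my colleague wants measured.

Extraction is appropriate. I'll use equal volumes of guanidine hydrochloride, read absorbance near 600 nm within the linear range, subtract blanks and compare each line with its uninduced wells. Then I'll rank the replicate means and report their scatter.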